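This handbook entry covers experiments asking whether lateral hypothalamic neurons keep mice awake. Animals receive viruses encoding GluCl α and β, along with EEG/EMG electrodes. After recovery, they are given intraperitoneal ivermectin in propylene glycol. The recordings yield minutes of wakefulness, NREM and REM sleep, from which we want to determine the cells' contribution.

1. Include β-only mice with identical surgery. They lack functional channels and expose drug effects that a vehicle comparison would attribute to silencing.
2. Start at 5 mg/kg. At 10 mg/kg, ivermectin itself can raise wakefulness and lower NREM and REM sleep, masking a wake-promoting role. At 2.5 mg/kg, even two-subunit mice may show nothing.
3. Validate the dose locally, because evidence for this window is sparse. Record controls for 24 hours before and at least 48 hours after dosing. Require no shift in any state, with confidence intervals excluding your target effect.
4. Check day-two c-Fos with a cell-type marker in two-subunit mice, because the dose must also silence the cells.
5. Give everyone vehicle, then ivermectin, at one circadian time. Analyze four days by day and lighting phase, since effects can be delayed or phase-specific.
6. Subtract the controls' ivermectin-minus-vehicle difference from the experimental group's, and test the group × treatment interaction. This removes the shared drug effect.
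7. Repeat the controls under challenges such as sleep deprivation, where the drug may act differently.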